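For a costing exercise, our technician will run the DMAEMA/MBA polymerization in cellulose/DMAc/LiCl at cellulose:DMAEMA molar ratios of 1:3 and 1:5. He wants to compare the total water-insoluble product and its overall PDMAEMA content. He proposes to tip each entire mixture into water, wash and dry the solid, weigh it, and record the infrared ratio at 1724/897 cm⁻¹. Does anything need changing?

His procedure suits his question. Both formulations produce separate PDMAEMA microgel particles that remain after washing and account for most of the ester band. Anyone assessing grafting would have to remove them by dilution, centrifugation and filtration before adding water.

He is after totals, however, and the particles belong in both the weight and the PDMAEMA content. Removing them would discard product he means to count. He should precipitate each mixture whole, dry it to constant mass, and compare the weights and band ratios as proposed.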